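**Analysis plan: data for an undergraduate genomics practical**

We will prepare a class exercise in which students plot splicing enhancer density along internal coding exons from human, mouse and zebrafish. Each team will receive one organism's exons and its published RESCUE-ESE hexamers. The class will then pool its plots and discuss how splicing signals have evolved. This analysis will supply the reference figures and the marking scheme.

Before writing any model answers, we will test each list against its own organism's exon boundaries. Otherwise students could earn marks for reading a property of a list as evolution. Zebrafish boundaries look much like mammalian ones, but the zebrafish hexamers, predominantly rich in C and short of A, favour amino acids avoided there.

We will tabulate base composition for shared and species-specific motifs. Using halved, codon-trimmed exons, we will obtain Spearman correlations of usage with distance over codons 2 to 34 for 23 amino acid groups, with leucine, arginine and serine each split in two. Each group's codon count across all hexamer frames will be converted to a z-score against random sets drawn at genomic codon frequencies.

Lists whose scores correlate clearly negatively with the trends will be kept. For a positive or near-zero correlation, we will also supply the shared motifs to every team as a first common set, although their performance in zebrafish is not established. Full marks will require showing both scans and calling any list-dependent species difference unresolved.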